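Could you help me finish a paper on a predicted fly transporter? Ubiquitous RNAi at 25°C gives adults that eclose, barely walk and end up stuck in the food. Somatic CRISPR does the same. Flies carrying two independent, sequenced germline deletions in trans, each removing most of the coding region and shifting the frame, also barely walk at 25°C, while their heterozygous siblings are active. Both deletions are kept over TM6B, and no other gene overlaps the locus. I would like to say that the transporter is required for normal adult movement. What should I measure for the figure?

You can make that claim. Matching RNAi and somatic CRISPR results can mislead when they are the only evidence, because unrelated insults can each produce a feeble fly. Your trans-heterozygous nulls have the defect without carrying a hairpin, guides or Cas9, so toxicity from those reagents cannot explain it. Using independent alleles also makes a recessive mutation elsewhere an unlikely cause. Go ahead with ordinary quantification.

1. Set up several replicate crosses between the two deletion stocks at 25°C. Raise the knockdown, somatic CRISPR and control crosses alongside them, with the same food and similar larval density.

2. Invert the vials before eclosion and collect adults daily. Weak flies will then fall onto the plug, where you can count them, rather than vanish into the food and appear to have died during development.

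3. Count each genotype. Because TM6B homozygotes die, nulls should make up about one third of adults if they develop normally. Compare their share with that expectation and with a control cross carrying the same balancer.

4. Score movement in flies matched for age and sex, with genotypes concealed from the scorer. Allow at least a day of recovery after anesthesia, tap the flies down, and record the fraction that climb past a fixed mark in a fixed time. Include each deletion over a wild-type chromosome as a control.

5. Plot one value per independent cross, and report the difference from controls with its confidence interval. Show survival to adulthood separately from movement.

6. Lead the figure with the nulls and present the other two methods as support. A genomic rescue would strengthen the paper if you have the construct.

You do not need to run the reagents in the null background, since that test is for nulls that look normal. Write that the transporter is required for normal adult movement at 25°C.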